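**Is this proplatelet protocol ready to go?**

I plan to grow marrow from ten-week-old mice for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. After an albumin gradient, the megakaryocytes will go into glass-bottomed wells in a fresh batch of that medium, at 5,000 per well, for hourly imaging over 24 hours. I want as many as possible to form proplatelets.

**Best answer**

You are using one medium for two stages that ask different things of the cell. When a final step requires a pause in the cell cycle, the signals that drove the earlier growth can hold it back, even though the culture looks healthy.

Megakaryocytes mature by copying their DNA repeatedly without dividing, but extend proplatelets almost exclusively in G1. Fresh serum probably keeps them cycling, so you could get a low yield from a perfectly capable preparation.

Keep the four days in serum, since earlier arrest could limit ploidy, but run the assay without it. Wash the cells gently without serum as they come off the gradient, and immediately resuspend them in warm, serum-free DMEM. This can increase the proportion forming proplatelets within 24 hours, apparently by holding them in G1. Hirudin becomes optional, although marrow cells usually need it in serum.

Results are mixed between labs, so split at least three independent preparations between complete and serum-free medium, with thrombopoietin equal in both. Score beaded, tubulin-rich extensions, and record viability and absolute counts, because losing round cells inflates the percentage. Adopt the switch if the number of proplatelet-bearing cells really rises.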